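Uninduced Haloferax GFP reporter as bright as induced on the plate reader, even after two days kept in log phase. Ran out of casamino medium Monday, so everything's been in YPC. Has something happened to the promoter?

Your promoter is almost certainly fine. Assuming it is the usual tryptophan-inducible p.tnaA, the YPC is inducing it. Yeast extract and peptone both supply tryptophan, whereas acid hydrolysis destroys it in casamino acids. Your uninduced culture has therefore been induced since Monday, and keeping it in log phase cannot help while every dilution adds more inducer.

To get your off state back:

1. Borrow or make Hv-Ca with acid-hydrolysed casamino acids. If there are none, use Hv-Min with your strain's supplements and expect slower growth. Tryptone is no substitute, since it contains tryptophan. A trpA deletion strain needs some tryptophan unless complemented, so it will never be completely uninduced.
2. Restart from the freezer stock or a selective plate. YPC does not maintain pyrE2 selection, so some cells may have lost the plasmid. If time is short, wash the current cells twice in the new medium and dilute at least 1:100.
3. Grow for at least six or seven doublings, about a day in Hv-Ca, staying below OD600 0.5. GFP is stable and disappears mainly by dilution.
4. Split the culture, add 1 to 2 mM tryptophan to one half, and read after four to six hours and again the next morning. Include cells without GFP, subtract medium blanks, and divide fluorescence by OD.

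YPC also fluoresces strongly in the GFP channel, which can make wells look identical whatever the cells are doing. You can check that today by reading YPC alone, then your cultures and a no-GFP control after washing and resuspending them in 18% salt water. Avoid PBS or water, which lyse the cells. If both reporter samples remain well above the control, they really are induced. If both drop to its level, you were mostly reading medium, and should check for GFP under the microscope.

I would only sequence the promoter and retransform if uninduced cells stay fully bright after growing out without tryptophan.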